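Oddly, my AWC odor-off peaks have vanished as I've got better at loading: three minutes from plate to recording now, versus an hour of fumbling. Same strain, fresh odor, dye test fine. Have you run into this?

I have no bench experience of my own, but the likeliest explanation is that your hour of fumbling was also an hour off food. Worms straight from the lawn can give no detectable AWC off response to a brief odor pulse. Keep the fast loading and put the wait back beforehand: rinse off the bacteria and hold the worms on an unseeded plate for about an hour.

Fasting may not be needed in every lab, and the delay also gave them time to settle in the device, and perhaps to adapt to the light. You can separate these with about ten worms per group, alongside your current routine:

- Hold one group off food for an hour, then load quickly. If the peaks return, it was feeding state.
- Load another straight from food and wait ten minutes under buffer flow. This is also time off food, so recovery points to handling or adjustment to the buffer only if ten minutes on an unseeded plate doesn't do the same.
- Give a third group one to two minutes of excitation light before the trial. If that helps, a light response was probably obscuring the odor response.

If none works, recreate the full hour in imaging buffer, and check that faster loading isn't leaving the nose short of the stream or squeezing the head.

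Once the peaks are back, find the shortest reliable wait, counting time in the chip. Move a few worms off food every 20 minutes so that each is imaged after a similar wait, and log that interval with every trace.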